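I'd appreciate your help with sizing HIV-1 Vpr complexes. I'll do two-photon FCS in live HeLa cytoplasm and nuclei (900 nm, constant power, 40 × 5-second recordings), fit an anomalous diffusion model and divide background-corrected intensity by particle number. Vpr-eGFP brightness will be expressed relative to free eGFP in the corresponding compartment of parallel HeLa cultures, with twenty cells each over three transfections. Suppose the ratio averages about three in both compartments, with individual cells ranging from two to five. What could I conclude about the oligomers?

We are dividing intensity by particle number to get light per diffusing particle, so a ratio of three means that Vpr particles behave like about three eGFPs moving together. Let's see how safely that translates into subunits.

Could the cell alter eGFP's output and spoil our standard? Local pH, refractive index and scattering can all affect brightness. However, we measure the standard in the same cell type and compartment at the same power, so those effects largely cancel. To make a monomer look like a trimer, fusion to Vpr would have to triple the output of a fluorophore whose quantum yield is already about 0.6. That is not credible, and the mild differences between cytoplasm and nucleus are already accounted for.

Next, we should allow for tags that are immature, dark or bleached. For a complex of n subunits with a fluorescent fraction p, the relative brightness is 1 + p(n − 1). With p roughly 0.7 to 0.8, a ratio of three corresponds to about 3.5 to 4 subunits. That nudges the size upward but still leaves us with small oligomers.

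Finally, what are we averaging? FCS weights bright species more heavily, so a mixture of monomers, dimers and some larger complexes can give the same value as pure trimers. The range of two to five describes cell averages, including measurement noise, and does not set the smallest and largest complexes present.

We can conclude that mobile Vpr-eGFP forms oligomers in both cytoplasm and nucleus, with a similar apparent average of about three fluorescent subunits, and perhaps nearer four actual subunits. We should report that as a brightness-weighted average, without claiming a unique trimer. A tandem eGFP dimer would refine the correction for dark tags.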